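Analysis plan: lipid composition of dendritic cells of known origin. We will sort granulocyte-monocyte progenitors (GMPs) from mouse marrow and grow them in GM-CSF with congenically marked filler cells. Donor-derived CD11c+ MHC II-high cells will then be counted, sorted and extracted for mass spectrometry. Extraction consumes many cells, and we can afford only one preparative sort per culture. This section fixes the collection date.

Collection will fall in week three, provisionally on days 16–21, with half the medium renewed every three to four days. GMP-derived dendritic cells peak after the second week and are mainly CD32b-positive. The customary days 6–9 suit monocyte-dendritic cell progenitors, and adding two days would still leave us short of material. Because this timing comes from one laboratory, we will first count replicate wells on days 7, 14, 17 and 21. We will choose the day that maximizes live cells × donor fraction × dendritic cell fraction among donor cells.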